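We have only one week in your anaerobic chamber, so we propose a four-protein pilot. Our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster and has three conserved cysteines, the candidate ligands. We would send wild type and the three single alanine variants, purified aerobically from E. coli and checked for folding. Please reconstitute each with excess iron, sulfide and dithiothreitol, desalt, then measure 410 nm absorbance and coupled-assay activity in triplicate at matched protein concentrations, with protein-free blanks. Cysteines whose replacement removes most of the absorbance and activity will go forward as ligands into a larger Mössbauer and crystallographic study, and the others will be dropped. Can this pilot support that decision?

I need loss of a true ligand to show up as loss of both absorbance and activity. Aerobic purification will probably strip the cluster, but reconstitution addresses that, and wild type will show whether it worked. The folding checks cover gross structural damage.

Where can the added iron and sulfide go in a variant? Two cysteines and a folded pocket remain, surrounded by excess dithiothreitol. That thiol, or sulfide or water, could fill the missing position and let a cluster assemble anyway. Iron and sulfide can also form adventitious protein-bound species or colloids. Desalting removes small molecules, but these products would travel with the protein, and they absorb broadly around 410 nm. Protein-free blanks cannot reproduce material that the protein binds or keeps soluble. A true ligand variant could therefore stay nearly as brown as wild type in all three replicates.

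Does activity save the decision? It should discriminate against nonspecific deposits, but an inactive, brown variant would still be dropped under a rule requiring both signals to fall. A rescued cluster might also turn over, so retained activity would not exclude a ligand either. Loss of both signals would support an assignment, but retention is ambiguous.

I could add a chromatography step, but that would remove aggregates without necessarily removing a rescued cluster. I doubt any such addition within one week would make exclusion safe. With only three candidates for a cluster that normally needs at least three protein ligands, a mistaken exclusion is also more likely than a useful one.

The pilot cannot support dropping cysteines. I would use the week to run the four proteins as a test of reconstitution and functional importance, then carry all three cysteines into the Mössbauer and crystallographic study, where the wild-type structure can assign the ligands.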